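The marker KIM-1 is measured in the outflow of kidney tubule chips to detect injury. To appear there, it must be both made and shed. Some compounds kill cells without raising it, possibly because they reduce shedding. In general, a signal that depends on an additional event misses cases in which that event fails.

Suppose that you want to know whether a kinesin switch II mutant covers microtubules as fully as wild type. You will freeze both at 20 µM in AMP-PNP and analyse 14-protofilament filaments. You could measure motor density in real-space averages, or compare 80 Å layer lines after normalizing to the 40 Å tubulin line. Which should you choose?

Ask whether either measurement needs more than the motor's presence, since that is where positives get lost.

| Role | Kidney chip | Microtubule |
|---|---|---|
| Property sought | Injury | Coverage |
| Convenient signal | KIM-1 | 80 Å line |
| Additional need | Shedding | Regularly positioned heads |
| False verdict | Harmless | Poorly bound |
| Direct measure | Dead cells | Motor density |

The cases share only their logic, and the size of the error comes from diffraction. In a simplified model, 15 Å of root-mean-square axial movement makes full coverage resemble half coverage. Normalizing to tubulin cannot undo this.

Choose real-space density, because the layer line reports order together with occupancy. Sum segments without selecting for decoration, average along the axis, and scale to the wall at matched defocus. Integrate the outer density, M, widely enough to include smeared heads. Using bare and saturated wild-type controls, calculate C = (M − M_bare)/(M_saturated − M_bare), a proposed score that you should validate on control replicates. Interpret high C with a weak line as disorder, and check it by co-sedimentation under matching conditions.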